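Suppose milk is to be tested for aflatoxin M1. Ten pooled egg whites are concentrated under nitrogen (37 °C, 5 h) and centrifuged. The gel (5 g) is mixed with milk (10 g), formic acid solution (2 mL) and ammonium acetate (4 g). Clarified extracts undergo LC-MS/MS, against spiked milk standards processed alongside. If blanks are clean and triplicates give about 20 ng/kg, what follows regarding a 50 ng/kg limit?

Let's ask what we're relying on. Conventional extraction uses solvent or antibodies to separate the toxin from milk protein and fat. Here, egg protein, acid and salt do the clean-up, so some toxin could leave with the solids. Eggs vary, and that loss or the ion suppression could vary too. But we've pooled ten whites and processed milk standards alongside, so with one gel preparation these effects enter the calibration. Clean blanks also argue against the eggs contributing toxin or an interfering peak.

Next, does a spike behave like toxin that came through the cow? Calibration silently assumes so, and aflatoxin M1 does associate with casein. However, that binding is noncovalent and reversible, so a spike mixed into liquid milk should reach the same sites. For a true 50 ng/kg to read as 20, we'd need native toxin recovered only 40% as well as the spike. A gap that large is implausible with comparable milk and identical handling.

So, with standards bracketing the result, we can report about 20 ng/kg of aflatoxin M1, and the sampled milk meets the 50 ng/kg limit. Even a generous 50% uncertainty takes us only to 30 ng/kg.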